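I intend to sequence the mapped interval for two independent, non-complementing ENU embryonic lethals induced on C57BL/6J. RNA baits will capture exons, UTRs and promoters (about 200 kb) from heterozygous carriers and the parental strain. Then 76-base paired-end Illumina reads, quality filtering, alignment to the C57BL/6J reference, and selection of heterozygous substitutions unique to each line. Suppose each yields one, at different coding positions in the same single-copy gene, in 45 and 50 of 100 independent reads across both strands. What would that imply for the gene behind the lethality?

Let's put the genetics on the board first. We have two independently induced lethals that map to the same interval and fail to complement, so we already expect two damaged alleles of one gene. Sequencing then gives us two different coding changes in one gene, each absent from the parental strain and the other line.

Could the calls be artefacts? A heterozygote should show the variant in about 50 of 100 reads, with a sampling standard deviation of five, so 45 and 50 both fit. The reads are independent and cover both strands, and the gene is single-copy, which leaves little room for amplification errors or misaligned paralogues. The parental sample takes care of differences between our colony and the reference.

Could both be passengers, with the real lesions outside the capture? Let's take a rough ENU load of one mutation per megabase. We then expect about 0.2 incidental changes per line in 200 kb, so one hit alone would deserve caution. But for a gene with, say, 2 kb of coding sequence, the chance that the second line happens to carry a passenger in the same gene as the first is roughly 0.2%. Even a gene ten times larger only brings that to about 2%. We would also need to have missed both causal mutations, although most ENU alleles with strong phenotypes affect coding sequence or splicing. That is a much poorer explanation than the one in front of us.

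So we conclude that this gene is very probably the one behind the lethality, and that the two substitutions are independent alleles disrupting a function essential to the embryo. They need not both be nulls. Showing that affected embryos from the intercross carry both changes, or rescuing them with a wild-type copy, would add confirmation to an already strong identification.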